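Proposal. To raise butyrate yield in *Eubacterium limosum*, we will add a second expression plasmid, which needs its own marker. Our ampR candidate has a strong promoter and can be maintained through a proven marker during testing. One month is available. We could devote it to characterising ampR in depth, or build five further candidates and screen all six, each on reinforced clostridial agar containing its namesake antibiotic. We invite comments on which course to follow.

Review. The six-gene screen looks broader, but it gives each candidate just one chance, under conditions chosen by its name. A name records how a gene is customarily used, and needn't identify where it performs in an unfamiliar host. Screens of this kind can discard good candidates unnoticed, because nobody returns to the rejects.

The candidate you already own would be one of them. On ampicillin agar, ampR gives *E. limosum* no advantage, so you would drop it and stake the project on five unbuilt constructs. It nevertheless protects in ampicillin broth up to about 5 µg/ml, and on carbenicillin agar it supports growth to about 25 µg/ml, where 15 stops the wild type. The reason for this has not been established, and the figures need remeasuring in your production strain.

I recommend the first course, with the month spent on what should precede any rejection, namely a related drug and a second medium. Titrate carbenicillin and ampicillin independently at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, with marked and control cells sharing each plate. Threefold steps are too coarse for a window this narrow. Repeat in broth, since the fermentations will need their own maintenance dose. Then select fresh transformants beside a no-DNA control, beginning at 20–25 µg/ml carbenicillin, and verify the plasmid in the colonies. Record the outcome for each drug and medium separately, and build the other five candidates only if these tests leave you without workable selection.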